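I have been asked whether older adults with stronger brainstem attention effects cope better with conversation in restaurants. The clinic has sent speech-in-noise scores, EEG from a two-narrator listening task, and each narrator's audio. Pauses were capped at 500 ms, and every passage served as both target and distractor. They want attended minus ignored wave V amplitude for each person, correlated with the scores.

The obvious route is to deconvolve everything and subtract the peaks, but that difference could be cortical. Half-second pauses still evoke large, attention-dependent offset and onset responses, which deconvolution spreads into a slow shift beneath wave V. I could end up correlating cortical attention with the scores and crediting the brainstem. I cannot count on high-pass filtering to prevent that.

After filtering and drift correction, I will find silences over 490 ms in each track and zero the EEG during all of them, even when the other narrator is speaking. Timing stays intact. I will deconvolve this one masked recording against both auditory nerve regressors and log the fraction zeroed, since heavy masking can shrink responses. Fortunately, identical passages filled both roles, because balancing narrators alone would be insufficient.

Evidence on the shift's size is limited, so I will plot long negative lags with and without masking. If separation persists, I can try masking the onset responses too, although that is untested. Only when baselines agree will I take the 4–9 ms maxima and run the correlation. There may be no reliable difference left to correlate.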